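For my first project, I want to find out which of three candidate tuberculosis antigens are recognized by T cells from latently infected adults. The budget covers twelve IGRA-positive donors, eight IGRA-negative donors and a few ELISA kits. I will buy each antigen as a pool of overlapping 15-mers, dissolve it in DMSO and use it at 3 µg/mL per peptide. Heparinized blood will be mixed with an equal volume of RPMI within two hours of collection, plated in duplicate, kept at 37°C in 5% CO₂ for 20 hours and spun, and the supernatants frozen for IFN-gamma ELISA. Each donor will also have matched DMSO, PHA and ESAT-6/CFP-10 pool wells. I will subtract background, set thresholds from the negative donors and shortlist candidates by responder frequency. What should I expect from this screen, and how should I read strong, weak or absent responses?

I should expect uneven responses, because donors differ in HLA type and infection history. Most IGRA-positive donors should respond to ESAT-6/CFP-10, while my candidates may well give smaller signals in fewer people.

A technical blank seems unlikely. Fresh blood diluted by half and incubated for 20 hours suits detection of memory T cell IFN-gamma, and overlapping 15-mers at 3 µg/mL need little processing, although they will mainly reveal CD4 responses. DMSO could suppress cells at high concentration, but ordinary concentrated stocks keep it low, and matched wells account for solvent background. PHA will show whether the cells can respond, and ESAT-6/CFP-10 whether I can detect peptide-specific memory. Synthetic peptides also carry little endotoxin risk, and a nonspecific stimulant should show up in the negative donors.

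Those donors could respond for real if a candidate is shared with BCG or environmental mycobacteria. That would raise my threshold and might hide recognition, but I would see it in their individual values, and it would tell me something useful about specificity. The firmer limit is sample size. Eight negatives give a rough cutoff, and six responders out of twelve is compatible with a true frequency of roughly 20 to 80 percent. Even zero out of twelve leaves room for recognition in about a quarter of infected people.

I will run the screen as planned. Strong responses in several positive donors, with agreeing duplicates and quiet negatives, will put a candidate on the shortlist as recognized, without implying protection. Weak responses near the cutoff will count as tentative, and a difference of one or two responders will not settle the ranking. Similar responses in both groups will suggest cross-reactivity or nonspecific stimulation. An absent response with failed positive controls will be uninterpretable, while one with working controls will mean that I detected no rapid IFN-gamma response to that antigen in that donor.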